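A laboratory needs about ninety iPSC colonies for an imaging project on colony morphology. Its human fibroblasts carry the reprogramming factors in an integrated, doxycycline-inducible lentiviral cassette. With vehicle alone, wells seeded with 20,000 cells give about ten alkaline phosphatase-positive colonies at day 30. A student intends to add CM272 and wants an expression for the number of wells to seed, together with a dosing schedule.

A cell founds a colony only if it keeps expressing the factors and then responds to them. Let N be the cells seeded per well, s the probability of sustained expression, and p the probability of conversion given that expression. The expected count per well is C = N × s × p.

Suppose a drug multiplies s by a and p by b, at a dose that preserves growth. The treated count is then C × a × b. Ordinary planning with a fold gain assumes that a is close to one.

That assumption can fail with Sendai, which sustains expression by replicating its RNA. CM272 induces interferon response genes and may drive a toward zero, although this explanation is unproven. Here, the factors are transcribed from integrated DNA, and CM272 leaves lentiviral transgene expression unchanged. Thus a is about one, and the ordinary calculation holds.

1. Take the baseline from the vehicle wells. Ten colonies from 20,000 cells is an efficiency of 0.05%.

2. Use about three as a provisional value for b. This predicts roughly thirty colonies per treated well.

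3. For a target T, calculate wells as T / (C × b). Here, 90 / 30 gives three wells. Seeding five would cover a gain of only twofold. Include three vehicle wells from the same cells.

4. Establish the dose, starting at 200 nM for 48 hours. Look for reduced H3K9me2 relative to total H3 with normal proliferation. This matters most here, since about one and a half times that concentration can halve growth.

5. Treat during the 48 hours immediately before doxycycline. Leave no gap, because the histone mark returns within two days of withdrawal.

6. Count around day 30, as the colonies should be more numerous but no earlier. Divide each count by cells seeded, and use the ratio of treated to vehicle efficiency as b for the next run.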